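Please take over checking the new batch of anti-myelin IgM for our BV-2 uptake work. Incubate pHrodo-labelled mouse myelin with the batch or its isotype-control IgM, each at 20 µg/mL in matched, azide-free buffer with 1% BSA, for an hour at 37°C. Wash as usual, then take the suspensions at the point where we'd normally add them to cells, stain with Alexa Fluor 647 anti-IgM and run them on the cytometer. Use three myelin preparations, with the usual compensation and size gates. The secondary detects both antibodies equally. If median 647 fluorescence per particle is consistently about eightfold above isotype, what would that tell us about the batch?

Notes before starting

I need to work out whether anything except bound anti-myelin IgM could give eight times the control signal. Myelin is sticky and IgM is large, but the isotype is the same class at the same concentration, in the same BSA buffer. The secondary sees both equally. Ordinary adsorption and secondary background are therefore already in the denominator, and a modest concentration error would fall far short of eightfold.

Could pHrodo contribute? Both arms use the same labelled myelin, the dye is dim at neutral pH, and spillover into the 647 channel is compensated. Any remaining shared background would shrink the ratio. Free antibody carried through the wash is no better as an explanation. The starting 20 µg/mL is only about 20 nM pentamer, washing should cut that by orders of magnitude, and the remainder would compete for secondary in both tubes.

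Clumping deserves a little longer, since IgM can bridge particles and the cytometer measures whole events. To get this result from background staining alone, though, the median event would need roughly eight times as much myelin, within the usual size gates, in all three preparations. Occasional doublets would barely move a median. Extensive bridging by the batch and not the isotype would itself point to myelin binding. Some clustering could affect the exact ratio, but I can't see it reversing the answer.

The other question is whether the coating lasts through handling, because individual IgM binding sites can be weak. Sampling after the normal washes, just when the cells would receive the material, tests that directly. The additional staining time gives antibody more opportunity to fall off, so it would tend to understate the coating.

I'll run the check as written. If the eightfold difference holds, I'll report with good confidence that the batch binds our myelin well above isotype and remains attached at the point of use. That qualifies it for the BV-2 experiments, which will measure what the coating does to uptake.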